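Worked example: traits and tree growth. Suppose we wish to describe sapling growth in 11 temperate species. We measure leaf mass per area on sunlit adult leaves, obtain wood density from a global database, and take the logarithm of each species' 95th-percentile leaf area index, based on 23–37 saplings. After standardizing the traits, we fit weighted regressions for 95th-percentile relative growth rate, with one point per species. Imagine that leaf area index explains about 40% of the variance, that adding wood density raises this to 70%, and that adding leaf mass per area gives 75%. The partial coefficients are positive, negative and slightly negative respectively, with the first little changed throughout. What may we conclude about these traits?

With only 11 species, the first consideration is how much each added predictor earns, since explained variance rises even when a useless trait is added. From the rounded figures, adjusted R² is roughly 0.33, 0.63 and 0.64 for the three models. Leaf area index alone gives an F of about 6, and adding wood density gives a partial F of about 8, both beyond the usual 5% threshold. Adding leaf mass per area gives only about 1.4. Small-sample inflation therefore readily explains the last increment, but is unlikely to explain the first two.

A second concern is that adult leaves and database wood densities are imperfect stand-ins for sapling traits. To create the wood density result, the errors would have to track growth systematically. Species rankings in density are usually fairly well preserved, so some weakening of the association is more likely. Leaf mass per area changes considerably with light and age, which is a reason not to treat its small contribution as proof of irrelevance.

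Finally, well-lit saplings may both carry more leaves and grow faster. This would mislead if some species had been sampled only in shade. Upper percentiles reduce the problem by comparing species near their best observed performance, and nothing given suggests such uneven sampling.

Among these species, higher maximum leaf area index and lower wood density are thus associated with faster maximum sapling growth, together accounting for about 70% of the variance in this sample. The stable leaf area index coefficient indicates that the two carry largely complementary information, consistent with greater light interception and cheaper stem volume each favouring growth. Adult leaf mass per area adds little detectable information, and its negative sign should not be interpreted. These are associations among species, which do not establish causation or predict differences among individual saplings.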